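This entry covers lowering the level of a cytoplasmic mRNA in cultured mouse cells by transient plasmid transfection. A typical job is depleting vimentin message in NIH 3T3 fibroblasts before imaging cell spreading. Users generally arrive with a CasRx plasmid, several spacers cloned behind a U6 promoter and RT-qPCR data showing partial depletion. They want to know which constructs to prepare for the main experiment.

Express the guides from a modified U1 cassette and use untagged CasRx. U6 guides mostly remain nuclear, whatever tag the protein carries, whereas U1 guides are capped and exported to where the message resides.

1. Begin with about 400 bp of human U1 promoter and start the transcript with adenosine. Guanosine is weaker, and pyrimidines make initiation imprecise.
2. Substitute the direct repeat, then a 23-nucleotide spacer, for the whole snRNA body. Existing spacers can be reused. Exclude stem-loop 4 and the Sm site, since the latter drives nuclear re-import.
3. Preserve the roughly ten native downstream nucleotides and the 3′ box. These replace the usual terminator and allow end processing.
4. Remove nuclear localisation signals from CasRx. Add no export tag, because this enzyme tends to work better without one.
5. Measure knockdown with the same spacers under U1 and U6, each against its own non-targeting guide. The evidence comes from human lines, so the benefit in mouse cells needs checking.
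6. Include CasRx in any guide FISH, as unbound guides appear unstable and may stain faintly.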